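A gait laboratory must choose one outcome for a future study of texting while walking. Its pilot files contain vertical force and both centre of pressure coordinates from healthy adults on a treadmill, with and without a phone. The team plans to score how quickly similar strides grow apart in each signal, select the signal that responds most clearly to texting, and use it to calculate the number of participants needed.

Such scores arise by delay-embedding a signal, pairing nearest neighbours from different cycles and following their mean log separation, y(t). The score is the slope of this curve's early climb.

That climb lasts about 0.5–0.75 stride for vertical force, 1.5–2 strides for side-to-side centre of pressure and longer for the fore-aft coordinate. Waveform period does not predict these durations. A shared one-stride fit includes plateau for force but truncates both other climbs, so the apparent best outcome may owe its rank to the window.

Before ranking, extend every curve until it flattens. Calculate R = max(y) − y(0), and regress y on time in strides between the first crossings of y(0) + 0.1R and y(0) + 0.9R. Inspect the fits, rejecting this rule wherever a slow tail supplies most of the height.

Then estimate each texting effect and its variability, testing speed as a covariate. This rule has no demonstrated reliability advantage, so repeat the ranking and sample size calculation with slightly different thresholds and curve lengths before committing.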